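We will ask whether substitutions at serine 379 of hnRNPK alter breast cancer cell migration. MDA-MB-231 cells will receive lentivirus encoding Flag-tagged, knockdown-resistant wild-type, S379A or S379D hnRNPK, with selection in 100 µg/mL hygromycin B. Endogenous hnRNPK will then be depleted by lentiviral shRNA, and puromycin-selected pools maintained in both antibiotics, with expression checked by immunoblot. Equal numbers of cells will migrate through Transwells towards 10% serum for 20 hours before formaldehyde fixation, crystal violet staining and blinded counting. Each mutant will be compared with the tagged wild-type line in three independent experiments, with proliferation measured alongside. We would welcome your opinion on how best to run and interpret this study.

Transwell counting was developed around motile cells that squeeze through pores, and your version also relies on their staying attached underneath during fixation. MDA-MB-231 cells suit it well, since they are adherent, move readily through 8 µm pores and respond strongly to serum. They can be fast enough to crowd the underside by 20 hours, which would compress differences, so pilot a seeding density that leaves individual cells countable.

Because hnRNPK supports growth and survival, a poorly rescuing mutant could look less migratory simply through having fewer cells. However, with a doubling time of roughly 30 hours, even a 20% lower growth rate changes cell number by only about 10% during the assay. That could colour a marginal result but would not explain a twofold one, and your parallel proliferation measurement would reveal it.

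The other consideration is whether the pools are comparable. Hygromycin at 100 µg/mL is on the low side, so confirm that it kills untransduced cells. Any escapers would lack rescue and be disadvantaged after knockdown, making them unlikely to dominate. Your immunoblot is the more direct check: use anti-Flag alongside an hnRNPK antibody whose epitope avoids residue 379, and look for similar, near-endogenous expression with comparable depletion. If the tagged and endogenous bands overlap, measure the endogenous transcript by qPCR.

I would run the study as planned, with tagged wild type as the right comparator, seeding passage-matched cells in serum-free medium. A reproducible migration difference at matched expression and similar growth would show that the substitution alters serum-directed migration. Opposite effects of S379A and S379D would support a role for phosphorylation, whereas shifts in the same direction could mean that the serine itself matters or that aspartate mimics phosphate poorly.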